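When you induce reproductive diapause in Drosophila melanogaster by moving newly eclosed virgin females to 11°C and short days, you might expect their ovaries to stay largely yolk-free for many weeks. In Canton S, deep arrest is temporary. Roughly half the females have yolk at 1–2 weeks, fewer than one in ten at 3 weeks, about half again at 6–9 weeks and about 70% at 12 weeks, without any rewarming. Early yolk may be resorbed before arrest weakens, but the cause isn't established.

Not every strain has such a window. In w1118, yolk becomes more common throughout the cold period, with no clear stage of full arrest, so expect it in about 40% of females at 3 weeks. Mutants lacking dilp5 or dilp2-3 in the w1118 background stay more arrested than either strain through 9–12 weeks, so the usual expectation of lasting arrest fits them better.

The Canton S pattern holds for virgins moved at 3–6 hours old to 11°C and 10 hours of light per day, on sucrose-yeast food changed every three weeks. Whether it holds for other wild-type lines, temperatures, diets, or older or mated females isn't established.

Whatever causes the dip, the place to start is a time course in each genetic background.

1. Randomize one eclosion cohort across at least four vials per time point, with about ten females in each.
2. Dissect at 1, 2, 3, 6, 9 and 12 weeks, and score the ovaries blind.
3. As a starting rule, count a female as positive if any oocyte has reached stage 8. Record stages too, because this rule counts one yolky oocyte the same as a mature ovary.
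4. Include newly eclosed females and females kept for one week at 25°C with 12 hours of light per day. Expect yolk in none of the first group and all of the second. This checks the extremes, but not borderline stage 8 calls.

The time course is working if replicate vials agree well enough to distinguish a dip, a steady rise and a flat curve.

If you can afford only one endpoint in Canton S, use 3 weeks. It gives deeper arrest than 1, 2, 6, 9 or 12 weeks, although how weeks 4–5 compare isn't established.

Otherwise, let your strain's curve decide. If yolk incidence dips, sample at the dip. If it stays low, any convenient endpoint within that span will do. If it rises steadily, there is no trough to target, so report the incidence at your endpoint or switch strains if you need deep arrest.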